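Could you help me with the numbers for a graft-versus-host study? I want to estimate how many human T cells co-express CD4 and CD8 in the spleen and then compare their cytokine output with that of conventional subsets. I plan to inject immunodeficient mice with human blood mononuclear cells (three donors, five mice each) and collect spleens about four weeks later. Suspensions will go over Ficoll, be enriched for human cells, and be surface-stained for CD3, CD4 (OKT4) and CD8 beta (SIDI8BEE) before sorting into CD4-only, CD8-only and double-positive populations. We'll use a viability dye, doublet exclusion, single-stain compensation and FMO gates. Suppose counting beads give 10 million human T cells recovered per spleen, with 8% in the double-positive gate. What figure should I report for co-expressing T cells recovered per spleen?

The main thing to consider is what your CD8 antibody counts. Staining CD8 beta detects CD8 alpha-beta cells, so CD4 cells that acquire only CD8 alpha-alpha will fall in your CD4-only gate. They would need to reach about 2% of T cells to raise a broader double-positive total by a quarter. That is possible, but activated human CD8 cells can switch on CD4 while retaining CD8 beta, and these are the likelier main source here. Naming the marker makes your figure accurate either way.

CD4–CD8 conjugates could inflate the gate, but after doublet exclusion they should be a small fraction of an 8% population. Ficoll and enrichment also lose cells, which would matter for total splenic content, but you are reporting cells recovered and measuring both numbers in that preparation.

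I would report 0.08 × 10 million, or about 800,000 CD4+ CD8 beta+ human T cells recovered per spleen, alongside the 8% frequency. Calculate this for each mouse, summarise by donor, and state that the count was taken after Ficoll and enrichment.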